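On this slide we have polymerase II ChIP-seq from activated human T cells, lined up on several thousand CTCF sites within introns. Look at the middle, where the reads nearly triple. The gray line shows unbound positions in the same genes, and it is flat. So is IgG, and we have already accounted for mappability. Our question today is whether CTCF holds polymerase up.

You could get that hill without any antibody. These sites can simply yield two or three times more DNA, and all those safeguards can miss it. So profile matched input at bound and unbound sites, and ask, with Fisher's exact test on the four counts, whether ChIP reads per input read differ. Suppose the bound sites win. You still haven't shown occupancy, especially near active promoters or in heavily transcribed genes. Check whether input dips. Then get independent evidence, or show that the same antibody loses the enrichment in knockout or untagged cells.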